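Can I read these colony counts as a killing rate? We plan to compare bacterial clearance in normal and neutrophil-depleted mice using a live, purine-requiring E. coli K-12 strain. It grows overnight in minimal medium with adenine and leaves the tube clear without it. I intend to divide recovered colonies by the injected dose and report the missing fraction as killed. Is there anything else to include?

That calculation could underestimate killing, because any bacteria born inside the mouse replace some that died. Your clear tube describes life at zero adenine. Traces of usable purines may support division without any genetic change, particularly when weakened defences let the cells linger.

Find out how little is enough. Wash your strain twice, along with a purine auxotroph that depleted mice are known to tolerate. Inoculate both into a twofold adenine series, from submicromolar levels to saturation, plus a zero control. Plot viable counts from three independent runs and mark where growth begins and levels off. If yours starts at low micromolar levels, or well below the comparator, assume it can divide in vivo and use the more demanding strain.

No cutoff guarantees arrest, so pilot your dose in both groups for four weeks with humane endpoints, inflammatory cytokine measurements and counts extending into the second week. Net doublings are log2(recovered/injected). Replate isolates with and without adenine. Rising counts of bacteria that still need it point to nutritional rescue.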